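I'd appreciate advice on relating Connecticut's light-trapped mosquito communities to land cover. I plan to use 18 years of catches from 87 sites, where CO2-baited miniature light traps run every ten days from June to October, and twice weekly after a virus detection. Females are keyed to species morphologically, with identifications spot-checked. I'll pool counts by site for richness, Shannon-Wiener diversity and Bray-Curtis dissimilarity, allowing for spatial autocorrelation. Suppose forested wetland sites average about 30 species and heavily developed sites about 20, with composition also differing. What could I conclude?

The obvious reading is that forested wetlands support richer, different mosquito communities than heavily developed land, which fits their wider range of larval habitats.

Missed rare species could undo that if sampling were thin. However, about 15 nights a season for 18 years gives roughly 270 trap nights at a continuously operated site, so accumulation curves should be close to flat. Extra trapping after virus detections will add the odd rarity, but with that baseline it is very unlikely to create a ten-species gap. Pooling also means you aren't relying on any single year's sample. Shannon-Wiener diversity and Bray-Curtis dissimilarity depend mainly on commoner species, and you can calculate the latter from catch per trap night.

The straightforward reading holds. Provided the contrast persists in your spatial model, you can conclude that, among mosquitoes attracted to these traps from June to October, heavy development is associated with about a third fewer species than forested wetland and with a different community composition.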